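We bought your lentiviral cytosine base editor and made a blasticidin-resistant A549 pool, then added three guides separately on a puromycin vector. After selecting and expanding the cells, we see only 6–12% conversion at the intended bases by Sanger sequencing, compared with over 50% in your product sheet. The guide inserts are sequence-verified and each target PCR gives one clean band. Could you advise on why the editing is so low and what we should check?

The most likely cause is low or patchy editor expression in the pool. Blasticidin resistance does not guarantee active editor, because large lentiviral constructs can be silenced or rearranged, and low expressers can take over during expansion.

The quickest test is to run a validated guide, ideally the one from the product sheet, in your pool and measure editing after about 10 days. Low editing points to the cells, while high editing points to your guides or harvest time. These are the causes to check, in order:

1. Too few cells express the editor. A Cas9 western blot will show whether it is full length, and intracellular staining will show the fraction positive. Return to an early passage or transduce afresh, maintaining blasticidin at a dose set by a kill curve. If the pool stays weak, screen 6 to 12 clones with the control guide and keep two or three.
2. The targets are poor substrates. Most CBEs work best at positions 4 to 8, counting the PAM as 21 to 23, and APOBEC1 favors a preceding T and disfavors a preceding G. Confirm PAM compatibility too. Shift the guide, or use a deaminase such as evoAPOBEC1 for GC targets.
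3. Selection was incomplete or the harvest was early. Confirm that puromycin kills all guide-free cells, typically at 1 to 2 µg/ml for A549, and allow 10 to 14 days for editing.
4. Edited cells are being outgrown. The edits, or possibly the active editor itself, can reduce fitness. If you suspect this, or expanded for three weeks or more after adding guides, compare days 5, 10 and 14 with your original harvest. If editing falls, work with earlier cells.

Sanger estimates are rough at 6 to 12%, although that cannot explain the whole gap. Analyze the traces with EditR alongside an unedited sample, and look for C-to-G products as well.

If you need edited cells soon, electroporating editor mRNA with a synthetic guide bypasses silencing. Should the control also fail in freshly transduced cells, please send us the lot number, traces and blot so we can investigate.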